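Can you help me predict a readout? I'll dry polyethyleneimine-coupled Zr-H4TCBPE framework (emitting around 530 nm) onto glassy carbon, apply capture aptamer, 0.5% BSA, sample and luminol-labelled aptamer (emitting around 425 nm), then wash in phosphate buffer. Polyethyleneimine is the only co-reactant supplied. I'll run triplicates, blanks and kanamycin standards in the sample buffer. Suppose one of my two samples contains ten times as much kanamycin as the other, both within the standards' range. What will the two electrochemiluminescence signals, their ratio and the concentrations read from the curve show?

What the detector really reports is how much of each emitter gets excited at the electrode. The framework loading is fixed, whereas luminol arrives with the second aptamer. More kanamycin should retain more luminol, giving more 425 nm light and leaving less of the shared polyethyleneimine co-reactant for the framework at 530 nm.

I wonder whether energy transfer could be quenching the framework instead. Resonance transfer requires the donor's emission to overlap the acceptor's absorption, and luminol absorbs in the ultraviolet, with essentially nothing at 530 nm. Transfer from luminol to the framework is more plausible and could soften both changes. It would have to overwhelm the direct effect of adding label to reverse the trend, which seems unlikely, and the standards would experience the same transfer anyway. It affects my explanation of the signals more than the concentrations I read.

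What would I see if kanamycin recruited no label at all? DNA can stick to cationic polyethyleneimine, so I could still get blue light, but it would be similar in blanks and standards. That background would have to swamp specific binding to spoil the comparison. The capture DNA, BSA and phosphate wash should reduce it, and the planned curve will show directly how much remains. With standards in the same buffer and both samples within their range, I have no particular reason to expect a hidden bias.

I therefore expect the richer sample to give a stronger 425 nm signal, a weaker 530 nm signal and a higher luminol-to-framework ratio. Neither signal nor their ratio need change tenfold. If the ratio is linear in log concentration, the samples will differ by the curve's slope per decade. The concentrations read back from that curve should differ by about tenfold, within the assay's precision.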